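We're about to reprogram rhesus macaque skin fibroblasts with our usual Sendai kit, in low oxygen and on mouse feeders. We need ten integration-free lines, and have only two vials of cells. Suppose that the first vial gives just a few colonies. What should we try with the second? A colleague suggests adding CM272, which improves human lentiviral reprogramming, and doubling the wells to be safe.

That rescue plan borrows an enhancer from one delivery system for another that works quite differently. A vector that has to keep multiplying in the cytoplasm stays exposed to the cell's antiviral machinery. Anything that switches that machinery on may cut off the cargo, and an enhancer that merely helps the cargo work can't make up for its absence.

Your kit supplies the factors from replicating RNA. In human fibroblasts CM272 induces interferon response genes, which is probably why adding it after Sendai can eliminate colonies altogether. The evidence is limited, and I can only suspect the same in macaque cells. Still, you might turn a poor yield into none, spend your last vial, and blame the animal's cells.

Treat this as a possible total failure, which doubling the wells won't cover. Either repeat Sendai without CM272, or move to episomal plasmids and add the drug after transfection, which helps in human cells and needs no integration. Start at 200 nM for 48 hours, titrating for reduced H3K9me2 with normal growth, and keep a vehicle arm.

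If your colleague still wants the combination, measure OAS1, MX1 and MX2 in a few treated cells. If they rise, allow it only a pilot of three wells per arm, and count on untreated wells for all ten lines.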